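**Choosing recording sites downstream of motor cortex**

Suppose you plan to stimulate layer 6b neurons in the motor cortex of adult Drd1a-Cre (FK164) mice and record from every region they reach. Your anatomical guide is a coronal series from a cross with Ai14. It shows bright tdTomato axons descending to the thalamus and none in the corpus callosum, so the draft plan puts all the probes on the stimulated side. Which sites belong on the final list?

The list may need the opposite cortex. In this line, Cre-dependent viral GFP reveals callosal fibers where Ai14 shows none, so bright descending axons cannot vouch for an empty tract.

Inject Cre-dependent GFP virus into one motor cortex of a reporter mouse and a Cre-negative littermate. After three to four weeks, search serial images of the callosum and opposite cortex, beginning at the mirror site. Accept the axons if the green cell bodies are also red and the littermate is blank. Otherwise, repeat with less virus. Assign a probe wherever you find accepted contralateral branches.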